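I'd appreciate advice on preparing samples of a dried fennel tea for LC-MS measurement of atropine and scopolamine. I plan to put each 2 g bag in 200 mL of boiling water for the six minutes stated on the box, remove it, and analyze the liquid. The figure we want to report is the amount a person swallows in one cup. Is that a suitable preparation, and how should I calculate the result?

Yes, brew it as you propose. You want the amount that reaches the drink, so hot water is the right extractant, and anything left in the bag properly stays out of your result.

Added water is a concern in a different job, namely developing a citrate QuEChERS method for the dry tea itself. In that setting, equal amounts of water and acetonitrile produce smaller peaks from tropane spikes than acetonitrile does alone. Extracting your fennel with acetonitrile would not tell you what someone drinks.

Brew several bags separately, since contamination can vary between them. Keep the temperature, time and handling of the bag consistent. Let each infusion cool and measure the volume that remains. Quantify against standards prepared in an infusion of blank fennel tea, and carry a spiked infusion through any filtration or cleanup to confirm recovery.

Multiply each concentration in micrograms per liter by the recovered volume in liters. Report the mean and spread as micrograms per cup, together with your brewing conditions.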